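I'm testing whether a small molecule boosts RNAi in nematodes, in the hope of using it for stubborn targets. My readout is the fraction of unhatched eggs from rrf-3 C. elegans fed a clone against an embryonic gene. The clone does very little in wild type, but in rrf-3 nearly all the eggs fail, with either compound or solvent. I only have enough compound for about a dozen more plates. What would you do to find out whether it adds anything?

Before using any more compound, run rrf-3 on solvent plates seeded with 100%, 85%, 75%, 67% and 50% RNAi culture, topped up with empty-vector culture of matching density. Those steps look timid, but a clone that fails in wild type may be only just sufficient in rrf-3. Swapping out a third of it could restore most hatching. At a conventional quarter or tenth dose, even a real booster might leave knockdown short of the threshold.

Pick the strongest mixture at which around 5–20% of eggs fail. You are looking for extra lethality, so there is no need to reach the middle of the curve. If lethality plunges between two mixtures, use the weaker or try one between them. Dilute further only if it is still high at 50%.

Then seed compound and solvent plates from the same mixture on the same day. Include vector-only plates for both to catch direct effects on hatching, and keep them at 20°C. Save some compound to confirm with another weak clone.

I am extrapolating from scant evidence on larval arrest, so trust your pilot over my range.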